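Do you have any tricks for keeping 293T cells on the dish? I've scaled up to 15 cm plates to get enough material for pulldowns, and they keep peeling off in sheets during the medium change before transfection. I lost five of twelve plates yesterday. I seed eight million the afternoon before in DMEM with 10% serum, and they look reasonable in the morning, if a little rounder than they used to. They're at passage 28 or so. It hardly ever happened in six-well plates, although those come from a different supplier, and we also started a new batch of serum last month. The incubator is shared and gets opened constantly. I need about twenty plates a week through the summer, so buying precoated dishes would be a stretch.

Coat your own dishes and skip the medium change before transfection, since PEI and most lipid reagents work in the overnight medium. Cover each dish with 10 ml of 50 µg/ml poly-D-lysine for an hour, rinse twice with sterile water and dry in the hood. A week's batch is cheap and keeps in the fridge.

I'd suspect these causes, in order:

1. The new dishes may grip less well, and big pours lift sheets easily. Confirm that they are tissue culture treated, or try your six-well supplier. Add warm medium slowly against the wall, handling two plates at a time because cooling loosens 293Ts.

2. The new serum could explain the rounder cells. Go back to the old lot or test another.

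3. The cells may need longer to attach. Seed four million two days ahead, and keep them at the back of the incubator.

4. The culture may have deteriorated. Passage 28 isn't alarming, but test for mycoplasma and thaw an earlier vial if rounding persists.

To separate the first two, seed both plastics at equal density in each serum, if any old batch remains, and compare spreading the next morning. Rounding that follows the dish implicates the plastic, while rounding on both only in new serum means changing lots.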